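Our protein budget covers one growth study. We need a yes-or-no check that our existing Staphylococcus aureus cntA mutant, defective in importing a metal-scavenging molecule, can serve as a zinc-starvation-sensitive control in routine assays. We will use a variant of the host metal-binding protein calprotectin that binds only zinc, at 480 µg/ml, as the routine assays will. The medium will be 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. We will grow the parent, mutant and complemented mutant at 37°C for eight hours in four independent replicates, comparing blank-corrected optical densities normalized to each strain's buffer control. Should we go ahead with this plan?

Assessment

The readout is turbidity at eight hours, divided by that of the same strain in buffer. This removes modest differences in baseline growth, and blank correction removes the background from the medium. A single endpoint could hide a brief delay if every culture caught up, but calprotectin stays in the well and keeps holding zinc, so a defect in acquisition should persist.

For lower turbidity to mean zinc starvation, the protein must have enough capacity. At about 24 kDa per heterodimer, 480 µg/ml is 20 µM, and a variant with one working site can bind about 20 µM zinc. Tryptic soy broth typically contains on the order of 10 to 20 µM, so a 38% dilution plus the supplement gives roughly 5 to 9 µM. Sites therefore outnumber zinc ions by at least about twofold. With 2 mM calcium promoting tight binding, free zinc should fall very low, while manganese remains available.

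The less obvious question is whether this particular mutant will suffer more than its parent, since it retains the Adc zinc importer. Adc can cover for the loss of Cnt in medium that is merely low in zinc. However, it draws on the free zinc that calprotectin depletes, whereas Cnt recovers zinc captured by secreted staphylopine and is the main means of competing with calprotectin. The mutant also still secretes a chelator that it cannot retrieve. Redundancy is therefore unlikely to mask the defect, and the parent's intact system makes equal suppression of both strains unlikely.

An unrelated mutation could also cause poor growth, but the complemented strain tests for that. Four independent replicates should reveal any difference large enough to make a useful routine control, and because the variant and dose match the routine assays, either a yes or a no would apply directly.

None of these concerns is likely to distort the answer, and there is good reason to expect a clear result. Go ahead as planned.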